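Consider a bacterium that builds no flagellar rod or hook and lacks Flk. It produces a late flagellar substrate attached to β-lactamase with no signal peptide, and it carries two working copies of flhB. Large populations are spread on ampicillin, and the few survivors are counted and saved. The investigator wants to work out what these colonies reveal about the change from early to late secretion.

Survival requires periplasmic β-lactamase, however delivered, so mutant frequencies add:

f(total) ≈ f(flhB) + f(Sec) + f(pore) + f(other).

Duplication removes the large, mostly recessive first term. The Sec term, from secY (prl) alleles exporting the intact reporter, can then approach half the total. Survivors therefore cannot all be counted as switch mutants.

Deleting fliP eliminates the flagellar terms, so examine secY wherever resistance survives that deletion. Otherwise, examine fliP, fliQ and fliR, and confirm FliK dependence by deleting fliK. Impaired pores let FliK trigger switching without any structure, presumably by slowing its transit.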